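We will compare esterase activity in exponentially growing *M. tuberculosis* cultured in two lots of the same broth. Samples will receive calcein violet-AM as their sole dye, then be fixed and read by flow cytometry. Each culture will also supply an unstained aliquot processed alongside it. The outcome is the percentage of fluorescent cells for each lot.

Gates based solely on unstained cells can undercount live bacteria when Sytox green is also present, because its background pushes them across the membrane-damage boundary. That boundary must then follow the stained live population. Our samples contain only calcein, so the conventional threshold is appropriate.

We will set the cutoff just above each unstained population, keeping over 95% of its events negative, and report the percentage of stained cells beyond it. We will apply no adjustment for uptake or fixation, since calcein loads well and is retained in formaldehyde.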